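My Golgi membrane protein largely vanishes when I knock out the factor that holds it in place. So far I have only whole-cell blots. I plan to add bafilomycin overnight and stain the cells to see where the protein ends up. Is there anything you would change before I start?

Make your main experiment a blot of lysosomes purified from cells that never receive bafilomycin. Given overnight, that drug can preserve your protein in the Golgi, probably by preventing departure, and so point you to the wrong organelle.

Prepare wild-type and knockout lysosomes with and without a 24-hour treatment of the cells with E64d, leupeptin and pepstatin A. Compare full-length protein and small fragments against a lysosomal membrane marker. Digestion can erase staining and weaken untreated bands, so look for recovery with the inhibitors. Absence under both conditions does not rule out delivery.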